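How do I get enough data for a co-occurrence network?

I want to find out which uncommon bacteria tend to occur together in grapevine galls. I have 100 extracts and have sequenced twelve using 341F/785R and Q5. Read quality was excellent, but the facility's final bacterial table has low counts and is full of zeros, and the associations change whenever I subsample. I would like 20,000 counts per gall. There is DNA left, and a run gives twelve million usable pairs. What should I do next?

Most people would buy more sequencing or try a network method built for sparse tables. Look at the unfiltered taxonomy first. Your facility probably discarded most reads as chloroplast. Extra sequencing would largely buy more of those, and software cannot recover bacteria you never sampled. If so, remake the libraries.

Begin by comparing your primers with the small-subunit genes of grapevine chloroplast and mitochondria. Position the reverse primer's final 3′ base where bacteria agree and chloroplast differs, so chloroplast extends poorly.

**Buy that primer with a phosphorothioate bond between the final and penultimate bases, or replace Q5 with non-proofreading Taq.** With neither precaution, expect Q5 to edit out the mismatch and hand you the same sparse table.

Next, test coverage in a reference database with the last five bases matched exactly. Anticipate losing almost all Cyanobacteria and part of Chloroflexi, Planctomycetes and Synergistetes. Take another route if your network needs them or the host mismatch is missing.

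For amplification, use one round with adapter-bearing primers and gel purify the product. A starting programme for NEBNext, to be tuned for your polymerase, is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute.

Outcomes are not uniform among labs, for reasons that remain unclear, so sequence several typical extracts with both primer pairs. Score chloroplast, mitochondrial and bacterial reads individually, using host references to confirm the organelles. Chloroplast should all but vanish. If it does not, inspect the terminal base, its protection and the enzyme before proceeding.

Only a successful pilot justifies a working estimate of 30–90% bacteria, and poorly colonised galls may give less. Most remaining reads will be mitochondrial, which may warrant a blocker.

Then calculate samples per run as usable pairs × lowest pilot bacterial fraction / (desired depth × pooling margin). For example, 12,000,000 × 0.3 / (20,000 × 1.5) gives 120, enough for your whole network.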